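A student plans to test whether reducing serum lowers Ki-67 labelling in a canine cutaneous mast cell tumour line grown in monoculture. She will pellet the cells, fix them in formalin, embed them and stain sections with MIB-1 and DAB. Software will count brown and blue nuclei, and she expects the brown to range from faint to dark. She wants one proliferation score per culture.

**1. When can counting every brown nucleus overstate mast cell proliferation?**

It can do so in tumour tissue containing many inflammatory or reactive stromal cells, because some of those stain too and software includes them.

**2. Does that apply to these pellets?**

No. A monoculture contains no granulocytes or reactive stroma, so faint and dark nuclei alike belong to tumour cells.

**3. What should she report?**

She should count positives of every intensity, calculate 100 × positive nuclei ÷ total nuclei for each culture, and compare the serum conditions on that percentage.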